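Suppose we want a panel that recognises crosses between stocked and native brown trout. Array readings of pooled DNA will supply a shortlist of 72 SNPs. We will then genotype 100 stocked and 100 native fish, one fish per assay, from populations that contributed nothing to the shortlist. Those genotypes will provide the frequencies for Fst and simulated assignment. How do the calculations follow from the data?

Each diploid fish carries two copies of a locus. Counting x copies of an allele among n fish therefore gives the frequency p = x/(2n).

Call the two population frequencies p₁ and p₂. Sampling adds variance to their difference, so subtract its estimate from the squared difference:

N = (p₁ − p₂)² − p₁(1 − p₁)/(2n₁ − 1) − p₂(1 − p₂)/(2n₂ − 1).

The chance that two alleles differ when one comes from each population is D = p₁(1 − p₂) + p₂(1 − p₁). Summing over markers gives Hudson's Fst, ΣN/ΣD.

When p is read from a DNA pool on an array, Fst can come out too high and simulations may be optimistic. Here every p is counted from individual fish independent of marker choice. No pool reading enters the calculation, so the frequencies need no pooling adjustment.

Inheritance supplies the simulation. Treating markers as unlinked, draw both alleles from one population for a pure fish, and one from each for an F1. For a backcross, draw one from the recurrent population and the other with frequency (p₁ + p₂)/2. Assign the simulated fish and report the proportion correct in each class.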